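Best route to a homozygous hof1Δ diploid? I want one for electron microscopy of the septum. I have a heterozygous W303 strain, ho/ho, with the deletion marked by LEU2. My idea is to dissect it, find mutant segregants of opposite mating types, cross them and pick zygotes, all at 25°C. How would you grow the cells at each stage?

Best answer: Mating-type switching won't confuse the cross, since ho segregants are stable.

Look instead at how often a sickly strain gets replated in this scheme. Each routine transfer invites the standard rich medium, and a temperature that is safe on one kind of plate may be unsafe on another. With YPD as your habit, you would lose both parents at germination. Bringing it in later would leave them barely growing when you need them to mate.

At 25°C, rich medium kills W303 hof1Δ spores, but synthetic glucose medium lets most of them grow. Why is an open question. Dissect onto synthetic complete with 2% glucose and every supplement, leucine included, and wait roughly four to seven days. Identify the small Leu-positive segregants on synthetic dropout plates, and freeze several. Then do the mating-type tests, the cross and the zygote picking on synthetic plates at 25°C, and grow the resulting diploid in synthetic complete too.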